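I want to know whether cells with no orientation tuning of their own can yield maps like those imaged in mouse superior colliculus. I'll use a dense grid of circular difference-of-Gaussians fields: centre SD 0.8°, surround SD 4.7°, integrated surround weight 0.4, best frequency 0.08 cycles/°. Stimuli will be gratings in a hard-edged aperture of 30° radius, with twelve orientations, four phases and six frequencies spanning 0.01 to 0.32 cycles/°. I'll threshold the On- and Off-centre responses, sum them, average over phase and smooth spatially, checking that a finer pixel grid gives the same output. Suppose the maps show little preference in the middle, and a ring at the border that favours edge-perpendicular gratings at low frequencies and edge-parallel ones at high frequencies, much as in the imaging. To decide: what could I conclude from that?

The obvious reading is that untuned cells are enough to produce these maps. A circular field responds equally to every orientation of an unbounded grating, so any preference must come from the aperture. Cutting off the grating spreads its spatial frequencies along the direction normal to the edge, and how much of that spread passes the filter depends on orientation. Cells in the middle lie roughly six surround SDs from the border and barely see it.

Might the edge-parallel preference at high frequencies depend on this particular surround? Changing its size or weight could shift the crossover frequency and the strength of the ring. But that would undo the conclusion only if the claim covered all centre-surround cells, or if these settings were biologically unreasonable. The question needs just one plausible working example, and a best frequency of 0.08 cycles/° is ordinary for mouse colliculus.

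So the reading holds. Circular centre-surround fields with thresholding are sufficient to generate the border ring and its reversal with frequency, and such maps do not by themselves demonstrate intrinsic orientation tuning.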